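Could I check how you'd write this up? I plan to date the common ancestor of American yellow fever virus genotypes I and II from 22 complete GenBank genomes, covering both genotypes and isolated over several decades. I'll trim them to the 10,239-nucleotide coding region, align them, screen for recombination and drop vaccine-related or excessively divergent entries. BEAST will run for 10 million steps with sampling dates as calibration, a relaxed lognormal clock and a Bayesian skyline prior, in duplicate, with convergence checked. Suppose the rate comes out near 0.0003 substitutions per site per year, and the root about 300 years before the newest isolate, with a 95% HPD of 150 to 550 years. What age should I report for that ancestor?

Let's start with what calibrates the clock. We need measurable evolution between the oldest and newest isolates, or the priors will supply the date. At 0.0003 substitutions per site per year across 10,239 sites, a lineage gains about three changes a year, or roughly 120 over forty years. That is ample signal. Old isolates may have acquired mutations during laboratory passage, but it would take dozens to shift the slope much, and ordinary passage usually adds only a handful. With vaccine-related and aberrant entries removed, that is a small concern. A root-to-tip plot and date randomisation would document the signal.

Next, we are extrapolating from decades to centuries. Could saturation and purifying selection hide old changes and make the root too young? Multiplying rate by age gives roughly 0.09 substitutions per site from root to tip. Some synonymous sites will have changed repeatedly, but a substitution model allowing rate variation among sites handles most of that at this depth. The true age would have to be nearly double our estimate to escape the interval, and a bias that large is mainly a concern for much deeper splits.

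So we report the estimate as obtained: "The most recent common ancestor of the sampled American genotypes I and II existed about 300 years before the newest isolate (95% HPD 150 to 550 years)." We convert those figures to calendar dates using that isolate's year, and give the rate and models alongside. This dates the split between the genotypes, which could be later than the virus's arrival in the Americas.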